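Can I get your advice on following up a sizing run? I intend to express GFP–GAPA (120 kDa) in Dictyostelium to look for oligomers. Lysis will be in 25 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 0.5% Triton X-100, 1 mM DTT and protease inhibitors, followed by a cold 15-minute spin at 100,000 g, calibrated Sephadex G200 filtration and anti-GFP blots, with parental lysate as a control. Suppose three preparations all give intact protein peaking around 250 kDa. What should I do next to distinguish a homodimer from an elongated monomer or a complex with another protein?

Gel filtration measures hydrodynamic size, so a 250 kDa peak indicates a Stokes radius of roughly 5.3 nm, which all three models could produce. The follow-up must establish mass and composition separately.

GFP can itself dimerise, but its dissociation constant is roughly 100 µM. Even at a generous 1 µM fusion protein in the lysate, only about 2% would be dimeric, with further dilution on the column. The tag therefore cannot plausibly explain the main peak. A bound Triton micelle could add roughly 90 kDa, but that requires a substantial hydrophobic surface, which is unlikely for a soluble IQGAP-related protein.

The next step is to sediment the peak material through a 5–20% sucrose gradient in the same buffer, with standards of known sedimentation coefficient. Native mass in daltons is approximately 4,200 multiplied by the coefficient in Svedbergs and the Stokes radius in nanometres. An elongated 120 kDa monomer should run at roughly 5.4 S, whereas a 240 kDa dimer or complex should run near 11 S.

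If the species is heavy, co-express FLAG–GAPA with GFP–GAPA and immunoprecipitate GFP from the peak fractions, using cells expressing free GFP and FLAG–GAPA as the control. Blot for FLAG, and examine the precipitate by total protein staining and mass spectrometry. Substantial FLAG–GAPA recovery without a stoichiometric partner supports a homodimer. Near-stoichiometric partners totalling about 120 kDa, without FLAG–GAPA, support a complex with other proteins.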